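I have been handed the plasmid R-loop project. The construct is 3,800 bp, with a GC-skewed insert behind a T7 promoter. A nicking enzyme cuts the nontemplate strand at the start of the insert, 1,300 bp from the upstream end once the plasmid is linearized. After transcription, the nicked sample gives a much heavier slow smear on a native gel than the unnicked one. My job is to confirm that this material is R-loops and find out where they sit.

Most people would show S1 sensitivity and then expect RNase H to erase it. With my nick, that control could run backward. The displaced strand has a free end, so it can peel away and fold, apparently into ordinary hairpins. The RNA shields the template strand. If I remove it and the flap stays folded, I uncover a gap of roughly 100–200 nucleotides where S1 can break the molecule.

First I will predict DNA folding for the nontemplate strand downstream of the nick. Stronger folding makes forks more plausible, though there is no cutoff. Then I will confirm near-complete nicking and linearization.

I need sixteen reactions: nicked or unnicked, transcribed or untranscribed, each with no enzyme, S1, RNase H or both. Since S1 can cut opposite a bare nick, I will choose a dose that barely touches nicked, untranscribed DNA.

Above all, both enzymes must go in together. Gap lifetimes are unknown, so any sequential digests will need varied delays and a simultaneous reaction beside them.

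With length L, nick position n and hybrid extent h, I expect a sharp band at n = 1,300 bp and a smear near L − n − h, or 2,300–2,400 bp. These should be strong only with nicking, transcription and both enzymes. Much DNA should stay full length, unnicked DNA should hardly break, and S1 alone should mainly remove the slow smear.

Leftover structure will not mean RNase H failed. I will check hybrid removal by loss of the S9.6 antibody supershift. Nor would a vanished bisulfite footprint prove reannealing. If I can get atomic force microscopy time, I will look for forks or blobs surviving only on nicked DNA.

The evidence for this behavior is largely qualitative and limited to one region in vitro. My flap may simply reanneal, so I will let the controls decide.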